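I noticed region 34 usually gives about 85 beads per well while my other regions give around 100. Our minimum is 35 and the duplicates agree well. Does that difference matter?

No, that difference doesn't matter. At 85 beads per well you have more than twice your minimum, and the good duplicates confirm that the measurement is stable. The reported signal is the median fluorescence of the beads counted, so collecting another 15 would barely change its precision.

A consistently lower count usually means that region's stock is slightly more dilute, often because a few more beads were lost during coupling or the original count was a little generous. You can keep your data and carry on as you are. If you'd like the counts to match, add about 15 to 20% more of region 34 to your next mix, vortexing and sonicating the stock for about 20 seconds each before pipetting.

I'd only look into it if the count drifts downward over successive runs or wells start falling below about 50. In that case, recount the stock, check for clumps and make sure the beads still sit inside their region on the bead map.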